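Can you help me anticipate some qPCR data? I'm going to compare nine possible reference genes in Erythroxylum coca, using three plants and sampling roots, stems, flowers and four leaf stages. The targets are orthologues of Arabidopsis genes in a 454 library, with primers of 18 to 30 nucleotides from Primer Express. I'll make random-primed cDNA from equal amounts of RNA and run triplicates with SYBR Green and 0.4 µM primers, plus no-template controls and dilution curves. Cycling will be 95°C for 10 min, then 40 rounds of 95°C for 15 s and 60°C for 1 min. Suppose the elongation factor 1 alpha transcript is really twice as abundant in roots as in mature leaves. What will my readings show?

Let's start with what twice the template does. At close to 100% efficiency it saves one cycle, and at 90% it saves about 1.1. We then ask whether anything between tissue and detector could shift one organ by a comparable amount.

First we have the dye, which binds any double-stranded DNA, including primer dimers and products from related genes. Elongation factor 1 alpha is very abundant, so we expect it to cross threshold long before dimers matter at 0.4 µM primer. Dimer-prone primers would also show in the no-template wells and at the dilute end of the curves. Paralogues are more plausible, since plants usually have several and a 454 library may miss some. To erase the difference, though, one would have to amplify efficiently, be comparably abundant and favour leaves. Nothing here points to that, and a melt curve plus amplicon sequencing is a reasonable check.

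Next we have what comes through extraction. Mature coca leaves contain phenolics and polysaccharides that can inhibit the enzymes, which would delay the leaf signal and exaggerate the difference. We would need about half the leaf signal to be lost to add a cycle. That is unlikely with purified RNA and diluted cDNA, and appreciable PCR inhibition would bend a leaf dilution curve. The remaining steps treat both organs alike: random primers copy this transcript the same way in each, and the ten minutes at 95°C simply activates the polymerase and denatures the template.

So, taking abundance per unit of total RNA, we should see roots cross threshold about one cycle before mature leaves, for example at 19 versus 20, giving an efficiency-corrected ratio near two. That is real expression variation, and it would count against using this gene alone as a reference across those organs.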